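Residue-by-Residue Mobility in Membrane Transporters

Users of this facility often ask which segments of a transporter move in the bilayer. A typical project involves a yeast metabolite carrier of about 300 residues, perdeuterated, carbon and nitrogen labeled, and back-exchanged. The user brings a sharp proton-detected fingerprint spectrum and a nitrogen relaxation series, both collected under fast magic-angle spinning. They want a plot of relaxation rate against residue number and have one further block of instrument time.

Every point on that plot needs an assignment, so spend the remaining block as follows.

1. Reserve time for the six standard CA, CO and CB 3D spectra and one full additional pair. This decision matters most. The six associate carbons only through amide peaks, which often coincide in a long chain, so automation may leave three quarters of the plot empty. One pair can bring coverage to about half, whereas later additions usually help much less.

2. Acquire (H)CANH, then test the longer experiments briefly. Their sensitivity determines what fits in the booking.

3. Select 4D (H)COCANH and (H)(CO)CACONH if there is enough signal, and consider nonuniform sampling. They report CO and CA together for an amide's own residue and its predecessor, which reduces accidental matches.

4. As the alternative, select 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. These reveal the previous and next nitrogen, so the links do not depend on carbon matching.

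5. Enter the experiments in the FLYA library. Set tolerances to 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen, and perform ten runs of 15,000 iterations with a population of 50. Keep shifts reproduced in at least eight runs. Count a residue only within a stretch of at least two, each with two or more assigned backbone atoms, because isolated hits are weak evidence.

6. Recalculate with subsets of the peak lists, and extend manually once coverage stops climbing. The yields suggested above have a narrow basis, and this shows how your own sample behaves.

7. Confirm all automated stretches in the spectra, using the 4Ds if available. A confident mistake would attribute motion to the wrong segment.

8. Plot rates only for confirmed peaks that are resolved in the relaxation series. Do not read gaps as proof of mobility. They can reflect ambiguity, motion or incomplete back-exchange, and extra dimensions help only with the first.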